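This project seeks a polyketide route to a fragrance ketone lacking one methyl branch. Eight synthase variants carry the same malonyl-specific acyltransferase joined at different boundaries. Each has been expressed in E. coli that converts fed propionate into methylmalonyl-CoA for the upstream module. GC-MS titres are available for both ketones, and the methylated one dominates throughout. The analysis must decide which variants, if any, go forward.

Most analysts would reject every variant making mainly methylated ketone. However, this host's scarce malonyl-CoA can make suitable variants look unsuitable, and improving supply can shift ratios over a hundredfold.

We will therefore introduce matC and matB for malonate uptake and activation, then test both hosts with and without 20 mM neutralized malonate, holding propionate constant. Selection will use titres and molar ratios from supplemented matBC cultures, requiring a desmethyl gain dependent on both additions. Because responses vary, we will verify increased malonyl-CoA by LC-MS before rejecting any unresponsive variant.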